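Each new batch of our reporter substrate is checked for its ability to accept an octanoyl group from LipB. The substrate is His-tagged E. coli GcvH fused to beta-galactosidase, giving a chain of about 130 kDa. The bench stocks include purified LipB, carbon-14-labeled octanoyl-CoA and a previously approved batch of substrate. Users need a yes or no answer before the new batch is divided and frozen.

Free His-tagged GcvH is small and acidic, and its octanoylated form runs visibly below apo on 12% SDS-PAGE. Here the large fusion partner dominates SDS binding and migration, and 126 Da adds only about 0.1% to the mass. No useful shift is expected, so detect the label as usual.

1. Incubate the new batch with LipB and labeled donor at 30 °C, following local radiation rules. Include the approved batch to show that the reagents work.
2. Prepare a reaction without LipB, because acyl-CoA can slowly label proteins without an enzyme.
3. Stop the reactions in SDS loading buffer at the same time, so that their signals are comparable.
4. Load equal amounts on an 8% SDS gel, which separates the large fusion from LipB and free donor.
5. Stain, dry and phosphorimage the gel. The stain checks loading and integrity, while the radioactivity reports transfer.
6. Approve the batch if its full-length band is labeled well above the no-enzyme control and comparably to the approved batch. An unchanged band position is normal.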